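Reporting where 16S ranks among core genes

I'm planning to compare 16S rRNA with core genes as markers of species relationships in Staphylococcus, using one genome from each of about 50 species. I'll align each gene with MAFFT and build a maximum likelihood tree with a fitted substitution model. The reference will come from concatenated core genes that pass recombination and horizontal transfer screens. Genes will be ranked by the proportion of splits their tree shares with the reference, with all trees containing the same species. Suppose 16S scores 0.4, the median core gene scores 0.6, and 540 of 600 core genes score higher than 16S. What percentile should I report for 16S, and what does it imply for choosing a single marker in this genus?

I start with the count: 540 of 600 genes score higher, leaving 60, or 10%, at or below 16S. If that ranking proved misleading despite clean screens and matching species sets, where would I look?

My first suspect would be the scoring, since a barely supported split counts as much as a firm one. With about 50 species there are about 47 internal splits, so 16S recovers roughly 19 and the median gene roughly 28. Chance resolution of weak branches could shift a few splits and move the percentile somewhat, but reaching the median would take about nine. That seems unlikely. Many 16S mismatches probably reflect too little variation, yet failing to resolve species is itself a real weakness in a marker. Weighting by support would help distinguish missing signal from conflict, but is unlikely to make 16S a good performer.

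I would also wonder about the core genes contributing to their own reference, an advantage 16S lacks. With hundreds of genes concatenated, though, removing any one should barely change that tree, so this can hardly explain the gap.

I would report 16S at about the 10th percentile, stating that 90% of core genes agree better with the reference and giving the scores of 0.4 and 0.6. Any ties would lower a midrank percentile slightly. For species relationships in Staphylococcus, 16S is a comparatively poor single marker. I would choose a top-ranking, single-copy core gene that passes the screens, with conserved primer sites if it must be amplified, and keep 16S for genus-level placement.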